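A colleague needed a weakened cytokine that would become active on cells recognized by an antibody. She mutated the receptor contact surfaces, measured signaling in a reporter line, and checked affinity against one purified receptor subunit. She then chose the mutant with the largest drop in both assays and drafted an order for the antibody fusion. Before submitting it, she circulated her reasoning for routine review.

The order should wait, because neither assay shows that the mutant has stopped binding cells. If another subunit still holds it there, an antibody will probably restore little activity. She should titrate the tagged panel and wild type, without the targeting antibody, on cells expressing the whole receptor, subtracting receptor-negative background. The mutants to order are those with greatly diminished cell binding and residual high-dose signaling. Since this guidance comes from a few IL-12 designs, she should then confirm that targeting lowers the EC50 relative to an irrelevant-antibody fusion.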